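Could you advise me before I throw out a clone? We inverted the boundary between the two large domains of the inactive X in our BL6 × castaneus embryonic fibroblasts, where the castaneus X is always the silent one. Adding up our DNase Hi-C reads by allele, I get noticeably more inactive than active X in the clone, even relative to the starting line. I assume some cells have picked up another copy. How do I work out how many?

Recount using only trans pairs, those whose ends lie on different chromosomes. Your totals include cis pairs, which exaggerate the inactive X and can mimic an extra copy in something like a fifth of cells. Altered folding can strengthen this effect, so comparison with the starting line does not reliably remove it.

1. Take deduplicated trans pairs with both mapping qualities at least 30, leaving out those between X homologs.
2. Tally ends by chromosome and strain, using only variants in the end itself.
3. Discard autosomes with clearly aberrant strain ratios and pool the others.
4. Divide castaneus/BL6 on X by castaneus/BL6 in that pool. Normalize each autosome likewise to see the background variation.

If X now falls within that variation, your excess was probably a contact artifact. Repeating the calculation on cis pairs, both all of them and those spanning at least 20 kb, will help locate it. A real gain should persist in trans, approaching 2 if every cell carries it.

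This approach has had little validation and is untested for rare gains, so get any percentage from X-paint FISH. Keep the clone meanwhile.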